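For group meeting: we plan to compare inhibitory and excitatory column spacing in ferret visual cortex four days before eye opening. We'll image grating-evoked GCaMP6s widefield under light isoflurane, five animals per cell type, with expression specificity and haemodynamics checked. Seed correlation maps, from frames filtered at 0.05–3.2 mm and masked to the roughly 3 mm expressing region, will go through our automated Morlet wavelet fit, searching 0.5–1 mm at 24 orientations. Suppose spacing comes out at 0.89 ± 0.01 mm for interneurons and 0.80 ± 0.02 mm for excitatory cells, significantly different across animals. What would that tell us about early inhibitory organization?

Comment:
The tempting interpretation is that interneurons already form columns, spaced about a tenth wider than excitatory ones. Before accepting it, we should ask what else could produce those numbers. Specificity and haemodynamics will have been checked, so mislabelled cells and vessels are weak candidates. Isoflurane could affect the populations differently, but it is shared and mainly limits our conclusion to that state. Significance is across animals, so we aren't inflating our sample with thousands of seeds.

The harder issue is whether there is a spacing to measure. A wavelet fit returns its best wavelength even when a map contains no repeating pattern. Four days before eye opening, gratings might recruit interneurons in one broad, nearly uniform response. Our filter passes structure up to 3.2 mm, about the size of the expressing region, so much of that response could survive. Each seed map would then be a smooth hill cut off by the mask, with no neighbouring columns at all.

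What would our fit do with that? Broad structure and mask edges favour the long end of the 0.5–1 mm search, while noise pulls some locations shorter. Averaging could easily give something near 0.89 mm. The tiny error offers no reassurance, because the same filter, search range and similar masks would reproduce the same bias in every ferret. Real columns sitting on a stronger global response could also be shifted upward. The excitatory estimate faces the same question, and significance only establishes that the two sets of maps differ somehow.

We would therefore read this result as leaving both inhibitory periodicity and wider spacing unestablished. We are sure of that limitation, although an artefact is only a risk. Before quoting spacing, we will require each animal's radial correlation profile to show a trough and secondary peak beyond those of smooth, nonperiodic surrogate frames passed through the identical filter and mask. Only maps that pass will be assigned a column spacing.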